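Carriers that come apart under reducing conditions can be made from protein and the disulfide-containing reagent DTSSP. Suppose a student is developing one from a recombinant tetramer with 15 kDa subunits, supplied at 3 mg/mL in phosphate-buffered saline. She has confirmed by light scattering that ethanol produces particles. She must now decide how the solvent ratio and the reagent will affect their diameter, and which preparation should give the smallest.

The best candidate is the preparation that contains no DTSSP while ethanol is being added. Although a fixative might be expected to halt growth, increasing its amount at this stage tends to enlarge particles, probably by making temporary contacts permanent. The solvent ratio should matter much less.

She should desolvate 1 mL of protein with 4 mL of ethanol at 1 mL/min and harvest the particles at 15,000 × g for 15 minutes. After sonication into 1 mL of amine-free buffer, they receive 5 mM DTSSP for one hour at 4 °C. A 15-minute quench in 30 mM Tris, pH 7.4, and a final wash complete the preparation. A diameter near 200 nm is a reasonable expectation.

Because the pattern has not been established across proteins, she should also prepare replicates with 1 and 3 mM DTSSP present during desolvation, corresponding to five and fifteen molecules per subunit. Sizing them in identical buffer tests the trend, while measuring recovery reveals whether her cores need a little early fixation to survive.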